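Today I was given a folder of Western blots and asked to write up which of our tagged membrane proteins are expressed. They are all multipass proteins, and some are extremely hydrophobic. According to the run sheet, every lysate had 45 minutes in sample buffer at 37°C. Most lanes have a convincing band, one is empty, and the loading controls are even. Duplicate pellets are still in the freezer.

An empty lane arises when protein is absent, but also when preparation makes it undetectable. Even 37°C can do that to one very hydrophobic protein while sparing others, probably through aggregation. I don't know how common this is, so I'll check before troubleshooting anything else.

I'll thaw a duplicate pellet, digest with DNase I, add room-temperature Laemmli and divide it between bench and 37°C for 45 minutes. Then I'll compare equal loads against untagged controls on a long exposure. Meanwhile, my report says "unconfirmed". Future first blots get both temperatures.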